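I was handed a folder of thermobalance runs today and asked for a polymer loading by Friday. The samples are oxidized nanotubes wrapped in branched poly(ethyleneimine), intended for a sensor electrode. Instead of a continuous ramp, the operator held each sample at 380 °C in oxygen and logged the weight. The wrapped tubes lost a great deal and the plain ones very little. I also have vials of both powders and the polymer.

Could I subtract the two losses? Only if wrapping leaves the tubes' stability alone, and polyamine-coated tubes seem to burn with their coating. Holding the temperature doesn't rule that out. I might report double or triple the truth.

I need nitrogen analyses of all three vials, after washing free polymer and nitrogenous residues from the powders and drying everything. Then my loading in percent is 100 × (N_wrapped − N_plain)/(N_polymer − N_plain).

Early burning isn't established for these samples, so I'll see whether their loss clearly exceeds that loading plus the plain tubes' share.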